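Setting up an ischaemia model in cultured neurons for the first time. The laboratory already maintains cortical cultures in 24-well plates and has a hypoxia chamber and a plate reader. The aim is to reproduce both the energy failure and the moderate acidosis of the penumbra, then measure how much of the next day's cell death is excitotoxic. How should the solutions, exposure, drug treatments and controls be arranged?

Use oxygen and glucose deprivation (OGD) at pH 7.4 and about 6.6, each with and without glutamate antagonists. Work at 13 to 15 days in vitro, when excitotoxicity is well developed. First try 30, 60, 90 and 120 minutes, and choose a duration that kills about half the neurons at pH 7.4.

Make a glucose-free balanced salt solution with 1.8 mM calcium and 0.8 mM magnesium, without pyruvate, glutamine or B27. Under 5% CO2, about 26 mM bicarbonate gives pH 7.4 and 4 mM gives pH 6.6, with NaCl making up the difference. Bubble with 95% nitrogen and 5% CO2 for 30 minutes, then check pH at 37°C with the drugs present. Wash three times, leave 300 µL per well, flush the humidified chamber for ten minutes and seal it at 37°C. Include an oxygen indicator and a spare well for checking pH. Afterwards, return the cells to their saved conditioned medium.

Run a separate normoxic plate with glucose at both pH values, with identical washes. In all four conditions, compare vehicle with 10 µM MK-801 plus 10 to 20 µM NBQX, from 15 minutes before exposure until readout. MK-801 is preferable to AP5 because accumulating glutamate cannot outcompete it. If you do use AP5, choose pure D-AP5, since the L isomer potentiates the acid-sensing channel ASIC1a in mild acidosis. Glutamate does too, and receptor blockade can raise its concentration during OGD, potentially masking protection. Include 100 nM PcTx1 alone and with the antagonists to assess ASIC1a, and save medium at the end of OGD for a glutamate assay. Use three or four wells per condition and at least three independent cultures.

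At 24 hours, measure LDH release against medium blanks and wells given 300 µM NMDA overnight, which defines complete neuronal death without lysing glia. Confirm with propidium iodide counts. Estimate the excitotoxic fraction as the death prevented by the antagonists divided by OGD death, after subtracting the matching shams. If the antagonists protect only with PcTx1 present, ASIC1a may be hiding an excitotoxic contribution. Acidosis inhibits NMDA receptors, so acidic OGD may kill fewer cells and need longer. The pathways also interact, so their fractions need not sum to 100%.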